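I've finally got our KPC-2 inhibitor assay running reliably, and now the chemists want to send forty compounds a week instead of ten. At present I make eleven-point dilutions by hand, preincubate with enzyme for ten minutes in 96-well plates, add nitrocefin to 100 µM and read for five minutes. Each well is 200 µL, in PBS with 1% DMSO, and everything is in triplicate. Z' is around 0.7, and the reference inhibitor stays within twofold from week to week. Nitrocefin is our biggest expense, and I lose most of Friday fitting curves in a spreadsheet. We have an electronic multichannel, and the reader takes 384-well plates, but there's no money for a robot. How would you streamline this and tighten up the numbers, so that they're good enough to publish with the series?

I'd move to 384-well plates at 50 µL and script the fitting. Forty compounds in triplicate will then use the same amount of nitrocefin as ten do now. Your assay already performs well, so keep the concentrations and timing.

- Make threefold dilutions in DMSO with the multichannel, then an intermediate plate in buffer, keeping final DMSO at 1%.
- Combine 10 µL of compound with 20 µL of enzyme, spin out bubbles, and start with 20 µL of 250 µM nitrocefin. Include 0.01% Triton X-100 to limit adsorption and aggregation.
- Stagger additions consistently, and read half a plate at a time if you can't get a point every 20 seconds.
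- Run duplicates routinely, saving another third. For publication, run three independent days with fresh dilutions, which tells you more than extra wells.
- Use an R or Python script, or a Prism template, to calculate initial slopes, normalize to plate controls and fit four-parameter curves. Inspect every plot.

Before switching, compare the reference and five known compounds in both formats, looking for Z' above 0.5 and IC50s within twofold.

Report mean pIC50 with its standard deviation, alongside buffer composition, enzyme concentration, nitrocefin concentration, Km and preincubation time. PBS is fine for ranking the series, but call the values apparent, because its phosphate competitively inhibits KPC-2 and can raise Km and IC50s by up to two- or threefold. If you want Ki values, remeasure Km and your key compounds in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, pH 7.0.

Test key compounds after both 10 and 60 minutes of preincubation. If potency shifts, measure inactivation or binding kinetics, since a simple conversion to Ki won't hold.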